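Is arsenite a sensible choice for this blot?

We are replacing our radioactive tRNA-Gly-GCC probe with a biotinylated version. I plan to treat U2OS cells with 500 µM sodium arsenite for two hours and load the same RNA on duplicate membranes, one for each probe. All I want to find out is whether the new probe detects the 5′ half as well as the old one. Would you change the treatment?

No, go ahead with arsenite. The choice becomes a problem when someone wants to attribute cleavage to oxidation, because N-acetylcysteine does not block arsenite's effect. That question calls for 100 µM menadione for two hours, which gives antioxidant-sensitive halves by both releasing RNases from RNH1 and inhibiting RTCB ligase. You are comparing probes on identical RNA, so the reason the halves formed has no bearing on your answer.

Treat as planned and harvest an untreated dish too. Run matching dilution series on a denaturing polyacrylamide gel with a small RNA ladder, then transfer and crosslink both sets identically. Look for an induced band at roughly 30 to 35 nucleotides, and compare the lowest input at which each probe detects it.

Expect only a percent or two of the tRNA to be cut, so you may need an exposure that saturates the full-length band. Induction is not equally reliable in every lab, so check the batch with your established probe first.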